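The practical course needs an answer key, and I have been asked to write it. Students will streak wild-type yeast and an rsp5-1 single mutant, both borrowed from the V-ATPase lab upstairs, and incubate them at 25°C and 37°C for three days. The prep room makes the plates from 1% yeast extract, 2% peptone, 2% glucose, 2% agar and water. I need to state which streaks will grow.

I remember that rsp5-1 can grow at 37°C when YEPD is buffered to pH 5, as it usually is for vma work. The prep room's recipe contains no buffer, though, and borrowing the strains from that lab changes nothing about these plates. The standard prediction applies. My key will say that both strains grow at 25°C, while at 37°C wild type grows and rsp5-1 shows little or no growth. For the explanation, students should say that the mutant's essential ubiquitin ligase works inadequately at the higher temperature.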